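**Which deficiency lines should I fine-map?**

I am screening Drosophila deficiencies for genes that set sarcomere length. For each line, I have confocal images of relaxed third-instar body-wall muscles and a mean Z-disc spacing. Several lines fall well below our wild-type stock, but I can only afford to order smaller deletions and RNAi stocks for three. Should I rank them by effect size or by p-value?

**Best answer**

Bigger larvae tend to have longer sarcomeres, even when all are third instars. Either ranking could therefore send you after deletions that simply stunt growth. Rank by the effect at comparable fibre length instead.

1. Check the markers first. Tubby shortens sarcomeres by itself, so larvae carrying it on TM6B are unsuitable as either hits or controls.
2. Stick to one identified muscle, such as VL3, and add its attachment-to-attachment length to your table. Pinning must be uniform, because stretching raises both measurements.
3. Treat your screen as a pilot and plot spacing against fibre length within each line. Multiply the slope by the gap in mean fibre length from wild type to estimate the bias. Findings differ between labs, so let these plots tell you whether it matters in your stocks.
4. Set one fibre-length window before retesting. For ventral-longitudinal muscles, 400–500 µm is a practical starting point, which you should move to where your lines overlap.
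5. Dissect larvae of similar size, with spares. If a line hardly overlaps the control, collect better-matched animals instead of extrapolating.
6. Calculate one mean per larva from qualifying fibres, compare each line with the control, and report the exclusions.
7. Confirm that the retained fibre lengths are balanced. Then fit `sarcomere_length ~ genotype + fibre_length + batch` to the larval means, and test whether the lines need different slopes.

Spend your money on the largest well-supported differences that remain. Before discarding a line that looks hypercontracted, though, examine its matched and unmatched results alongside body mass. Matching can erase a real defect when the deletion itself shortens the fibre.

Finally, run a crawling assay on your shortlist. Muscles that contract less can develop longer sarcomeres, so even a matched difference may arise through activity. A myosin stain will show whether the A-band changes along with the I-band.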